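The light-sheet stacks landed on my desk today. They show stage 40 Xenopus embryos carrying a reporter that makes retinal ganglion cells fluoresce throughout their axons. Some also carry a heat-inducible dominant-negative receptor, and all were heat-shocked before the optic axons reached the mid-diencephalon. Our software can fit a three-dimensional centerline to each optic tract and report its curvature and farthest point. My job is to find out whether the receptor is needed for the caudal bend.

The standard analysis would compare centerline curvature and endpoints, but a thin bundle gives the same centerline as a thick one. Losing guidance often halts many axons at a bend and lets the remainder finish correctly. My software would trace that remainder and report nothing wrong, however good the optics.

So I want a readout of thinning. I will rotate every stack to the same lateral view and project it identically. Reporter-only siblings will set the bend's anatomical position, the boundary threshold and the end of the search region. With genotypes hidden, I will take W1 straight across the tract at the bend and W2 at its widest point farther on, then compare W2/W1 between genotypes. Every well-labeled tract counts. W2 is zero when nothing passes, and those falling short of the bend are listed apart.

For low values, I'll return to the slices to distinguish accumulated tips from a merely splayed bend. Fanning farther on could conceal a loss, too. Width is only a proxy, so I won't convert it into a percentage of axons stopped.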